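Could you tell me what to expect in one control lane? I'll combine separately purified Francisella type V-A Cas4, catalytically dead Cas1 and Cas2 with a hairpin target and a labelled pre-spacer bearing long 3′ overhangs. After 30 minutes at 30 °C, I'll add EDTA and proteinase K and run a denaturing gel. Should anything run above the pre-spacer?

Bound protein won't produce a misleading shifted band, since you digest it and denature the sample.

Your tube does hold an enzyme that prepares a substrate alongside the one that uses it, and such a partner can obstruct the preparation. With these proteins, Cas1 can shut off Cas4, so simultaneous mixing leaves long overhangs untrimmed and gives no detectable integration. That may well happen here too.

To change your answer, however, it would have to remove a product that could otherwise form. Your Cas1 cannot join DNA, whether the ends are trimmed or not. Mix the control as planned, and expect no integration band above the pre-spacer.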